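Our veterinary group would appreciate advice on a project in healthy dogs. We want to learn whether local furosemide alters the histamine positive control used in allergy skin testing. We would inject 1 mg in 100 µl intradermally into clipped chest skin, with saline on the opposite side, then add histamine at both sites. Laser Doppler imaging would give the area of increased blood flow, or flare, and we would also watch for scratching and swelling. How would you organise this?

Start with a few dogs given furosemide and saline only. In healthy human forearms, your dose roughly doubles the flare from saline without causing itch or swelling, although results depend on the lab. That cannot be assumed for dogs. Should their skin behave similarly, however, a calm animal with flat skin could already have extra flare that you would attribute to histamine.

Keep clipping, restraint and injection volume identical. Image each site before injecting and at one-minute intervals for ten minutes. Use its baseline pixel mean plus two standard deviations as the cutoff, and measure the unbroken area above it around the needle mark. Calculate furosemide minus saline per dog, adding animals if scatter obscures the answer.

With matching flares and no scratching or swelling, proceed as planned. If the responses differ, I would first try four sites, covering each solution with and without histamine, plus a pH-matched vehicle site to examine the formulation. Deduct the unchallenged drug-saline difference from the challenged one. Areas can overlap, so leave the question open near zero, and pursue sensitisation if the result is clearly positive.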